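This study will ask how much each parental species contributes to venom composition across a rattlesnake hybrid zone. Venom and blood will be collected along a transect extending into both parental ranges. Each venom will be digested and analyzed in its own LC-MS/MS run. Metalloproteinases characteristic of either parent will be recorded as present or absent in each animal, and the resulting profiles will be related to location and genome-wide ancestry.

Peptide identifications arise from matching spectra to a database, and "unique" means only that a peptide fits one entry. Among venom metalloproteinases, such matches can appear even when the animal lacks the gene. Accepting any two could make pure parental snakes look mixed and the zone look too wide.

For each marker, we will therefore run a strong positive, routine washes, and a parental venom that contains related proteins but comes from a confirmed noncarrier. Controls and transect samples will share search settings, without match-between-runs.

Coverage will be calculated over residues specific to the marker and observed in at least one sample. Abundance will be compared over an identical peptide set. Nearly complete coverage with signal well above the noncarrier will count as presence. Sparse coverage at trace levels will count as probable absence, a category that may include very weak expression. Runs deficient in an abundant family member common to both species will be repeated.

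Representative and ambiguous calls will be checked by genomic sequencing or specific antibody. Only resolved calls will enter the estimates of parental contribution.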